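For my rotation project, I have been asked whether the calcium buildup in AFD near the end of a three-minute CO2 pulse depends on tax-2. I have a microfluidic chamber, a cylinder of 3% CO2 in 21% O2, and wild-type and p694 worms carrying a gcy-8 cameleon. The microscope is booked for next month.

A promoter allele can disrupt behavior without acting as a null in the recorded neuron. AFD's late buildup is stronger in p694 but lost in the null tax-2(ot25), so I need both. The null weakens gcy-8 expression, which means genotyping my dim cross progeny and exposing longer, with controls to match.

I will score the buildup as (Rf − R0)/R0, using YFP/CFP over the pulse's last 30 seconds as Rf and the 30 seconds before onset as R0. The early dip and removal spike get separate scores, because neither allele erases the entire response.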